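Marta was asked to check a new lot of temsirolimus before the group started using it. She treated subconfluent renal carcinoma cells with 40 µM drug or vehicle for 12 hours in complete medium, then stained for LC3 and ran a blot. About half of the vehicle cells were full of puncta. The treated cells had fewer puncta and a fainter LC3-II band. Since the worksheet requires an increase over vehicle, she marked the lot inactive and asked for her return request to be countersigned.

Run a trusted lot at the same dose, time and density to learn which way active drug moves LC3 in these cells. The worksheet assumes a rise, but such a punctate baseline suggests high autophagic flux. An mTOR inhibitor can then speed autophagosome clearance more than formation, so Marta's result may be exactly what a good lot gives. The evidence for this comes from one line at a high dose, which is why the reference must decide.

Test vehicle and both lots, each with and without 40 µM chloroquine, and check viability. Count at least 200 methanol-fixed cells per condition, scoring those with more than 20 puncta. Blot LC3-II against actin, and phospho-S6 against total S6 in the samples without chloroquine. Set limits from treated-to-vehicle ratios in at least three independent reference runs.

If the reference lowers LC3, accept the new lot when both LC3 measures fall within those limits, chloroquine prevents the fall, and phospho-S6 is lost. Repeat any run in which the reference fails or chloroquine alone causes no accumulation. Hold the return until then.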